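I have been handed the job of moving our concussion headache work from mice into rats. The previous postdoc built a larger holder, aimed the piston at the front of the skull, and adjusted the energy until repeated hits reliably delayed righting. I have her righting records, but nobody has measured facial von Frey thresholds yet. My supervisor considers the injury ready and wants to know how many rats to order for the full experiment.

An order based on those records could buy a whole cohort with no allodynia to measure. In mice, hits over bregma sensitize the periorbital skin, while hits a few millimeters forward may not, despite equally slow righting. That evidence is slim, and I cannot assume the pattern or distance carries over to rats.

I will first run sham, bregma and frontal groups at one energy, checking contact with ink. Then I will calculate the bregma minus frontal threshold difference and its confidence interval, choose the site, and work out animal numbers from that site's effect against sham.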